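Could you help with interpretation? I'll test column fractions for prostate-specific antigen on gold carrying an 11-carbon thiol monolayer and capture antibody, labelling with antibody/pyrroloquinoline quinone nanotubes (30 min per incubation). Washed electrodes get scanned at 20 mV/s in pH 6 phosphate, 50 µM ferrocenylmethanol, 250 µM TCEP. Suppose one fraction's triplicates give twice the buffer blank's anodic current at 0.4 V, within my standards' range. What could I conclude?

The current arises when captured nanotubes bring pyrroloquinoline quinone to the surface, where it catalyses TCEP oxidation with ferrocenylmethanol carrying electrons to the gold. Extra current should therefore mean extra bound label, unless the fraction has altered the electrode.

One concern is that eluent components could damage the monolayer and let more mediator through. Ordinary salts and buffers are washed away, and a packed 11-carbon layer should tolerate them for 30 minutes. Doubling the blank this way would probably require something aggressive, such as concentrated thiol, which nothing here suggests. Another concern is that fraction proteins could retain nanotubes nonspecifically. That would have to add as much current as the entire blank, which is unlikely for ordinary proteins on a blocked, washed surface. TCEP could also reduce antibody disulfides, but exposure is brief and shared by the standards.

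The reasonable conclusion is that the fraction contains immunoreactive prostate-specific antigen, at approximately the concentration interpolated from the standards. Twice the current does not itself specify an amount, and the result says nothing about purity or enzymatic activity. If the eluent differs markedly from the standards' buffer, an eluent blank and a spiked aliquot would firm up the number.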